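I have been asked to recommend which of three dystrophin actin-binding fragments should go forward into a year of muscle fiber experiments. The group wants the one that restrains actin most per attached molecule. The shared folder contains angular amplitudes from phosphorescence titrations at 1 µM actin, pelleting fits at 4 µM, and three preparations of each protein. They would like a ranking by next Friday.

A quick ranking could discard the best fragment. If one binds only half as much in the cuvette as its pelleting fit predicts, I will credit it with half its real effect per molecule. All three preparations would share that bias, so their agreement would not warn me. Depletion correction is necessary, but it cannot make apparent constants transferable.

I will therefore request cosedimentation of every candidate at 1 µM actin across its full titration, with labeling, phalloidin, buffer and temperature identical to the optical samples. Using 160 µl in place of 40 µl preserves the amount of actin. Checking only the favorite is insufficient, because related fragments can differ in whether the prediction holds.

With v as measured fragment per protomer, I can fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat are the bare and saturated amplitudes. I will rank by maximal restriction times n, the approximate number of protomers affected, and list both factors.

Support for this worry is limited, and the old fits may survive. I will compare them with the new points before recommending anything.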